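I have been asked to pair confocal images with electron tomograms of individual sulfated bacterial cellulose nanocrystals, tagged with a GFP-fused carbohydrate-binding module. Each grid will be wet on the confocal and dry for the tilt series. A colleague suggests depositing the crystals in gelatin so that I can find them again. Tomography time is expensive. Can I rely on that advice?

If I deposit from water, these crystals will move and tend to clump as the grid dries, and I won't know whose fluorescence belongs with which tomogram. Drying before the confocal session would cost me much of the GFP signal.

Gelatin does work for this material. It reduces clumping, contributes no noticeable fluorescence and leaves the crystals visible in TEM. Some other anchoring method might do as well, but I only need one that lets me find my crystals twice. I should expect only some spots to turn out to be apparently single rods, so I'll map spares.

I'll combine equal masses of 0.002 mg/mL labeled crystals and 2% food-grade gelatin, warm the mixture at 45 °C for 15 minutes, and cool it to room temperature. Then 5 µL goes on a finder grid for 2 minutes before blotting. I'll map spots away from the bars, which give background, and only then let the grid dry.

I'm going with 1% gelatin, and I'll locate each target in an ordinary TEM image before spending a tilt series on it.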